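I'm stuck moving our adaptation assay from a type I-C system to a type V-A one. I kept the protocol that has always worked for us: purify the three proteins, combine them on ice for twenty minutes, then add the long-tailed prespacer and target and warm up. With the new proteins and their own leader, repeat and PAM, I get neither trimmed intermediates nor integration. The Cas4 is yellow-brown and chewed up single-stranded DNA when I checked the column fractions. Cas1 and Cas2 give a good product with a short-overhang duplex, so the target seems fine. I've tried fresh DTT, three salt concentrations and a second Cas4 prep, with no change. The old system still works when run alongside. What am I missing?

My best bet is the order of addition. Type I-C Cas4 trims within a complex with Cas1 and Cas2, so preassembly helps. With separately purified V-A proteins, Cas1 can instead shut Cas4 off, perhaps by binding it or shielding the DNA, so the tails never get short enough to integrate.

Incubate about 10 nM prespacer with Cas4 alone for 30 minutes at 18 °C, in 20 mM HEPES pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Titrate around 5 µM Cas4, as nanomolar is unlikely to suffice. Save a sample, then add 1 µM Cas1, 5 to 10 µM Cas2 and target for 30 minutes at 30 °C. These conditions suit Francisella proteins, so yours may need tuning. Run your usual premix, a no-Cas4 reaction and the short-overhang control alongside, and check everything on a denaturing gel.

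1. If only the staged reaction works, it was the order. Adjust the first incubation to maximise correctly sized intermediate, since overdigestion will cost you yield. Sequence the junctions before assuming correct PAM removal. For a single-step reaction, try co-expressing and co-purifying all three proteins.

2. If Cas4 alone doesn't trim, check the metal conditions. Test its single-stranded substrate in your integration buffer, comparing 5 to 10 mM magnesium with 1 to 2 mM manganese. If the two steps need different conditions, dilute or clean up between them.

3. If it cuts that substrate but not the prespacer, suspect the design. Check the PAM's strand and orientation, starting with its complement in the 3′ tails, and try different distances from the duplex and both tail polarities. Move any end labels internally, since they can block the nuclease or be cut off and hide the products.

4. If it trims but nothing integrates, the ends may be the wrong length. Size them against your working short-overhang duplex, aiming for overhangs of 4 to 6 nucleotides. If they are too long, extend the digestion or try a little host exonuclease, and if too short, use less Cas4 or add Cas1-Cas2 sooner.

If none of this helps, purify an active-site mutant of Cas4 to check that the digestion you saw wasn't a contaminant, as colour only indicates bound iron. Meanwhile, prespacers with just one long tail will let you work out each end separately.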